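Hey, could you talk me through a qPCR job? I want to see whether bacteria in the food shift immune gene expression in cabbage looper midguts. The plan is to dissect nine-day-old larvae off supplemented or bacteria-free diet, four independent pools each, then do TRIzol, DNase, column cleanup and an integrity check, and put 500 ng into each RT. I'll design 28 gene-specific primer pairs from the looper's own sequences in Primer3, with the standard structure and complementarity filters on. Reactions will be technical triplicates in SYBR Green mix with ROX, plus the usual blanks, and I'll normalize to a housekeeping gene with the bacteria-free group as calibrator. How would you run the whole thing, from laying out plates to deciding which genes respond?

SYBR Green reports any double-stranded DNA, and one cycle represents a twofold difference only when amplification is efficient. So first test each primer pair on a dilution series of pooled cDNA, looking for about 90–110% efficiency and a single melt peak.

Keep all eight samples for a gene on one plate, so plate differences cancel. That takes 24 wells plus blanks, giving three genes per 96-well plate and about ten plates overall. Dilute each RT to 250 µl and use 2 µl per well. Include no-RT controls, follow the mix's cycling conditions for 40 cycles, and finish with a melt curve.

Average the technical triplicates, inspecting any that spread by more than about half a cycle. Since every RT gets 500 ng, you can check that the housekeeping gene is unaffected by diet by comparing its raw Cts between groups. For each pool, subtract the housekeeping Ct from the target Ct to get ΔCt, then subtract the bacteria-free mean to get ΔΔCt. Fold change is 2^(−ΔΔCt).

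Compare diets by t-tests on the ΔCt values, with four pools per group as your replicates, and apply a Benjamini–Hochberg correction across the genes. Call those with adjusted p below 0.05 responsive, and report each fold change with its confidence interval.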